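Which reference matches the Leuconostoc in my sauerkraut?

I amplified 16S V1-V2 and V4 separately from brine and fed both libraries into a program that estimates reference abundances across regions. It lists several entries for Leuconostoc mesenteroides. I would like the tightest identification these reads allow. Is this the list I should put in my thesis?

Such lists come from fitting read counts, so uneven PCR yields and sequencing errors can add references. Combining helps on average, but limited evidence suggests that a sizeable minority of species resolve better from one region.

Reconstruct the whole community from V1-V2, V4 and both, keeping settings fixed. In each, split every L. mesenteroides group's frequency equally among its members, normalize within the species to get p, and calculate ambiguity as exp(−Σ p ln p). Report all three values, provisionally keep the least ambiguous list, and check it against both regions' reads.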